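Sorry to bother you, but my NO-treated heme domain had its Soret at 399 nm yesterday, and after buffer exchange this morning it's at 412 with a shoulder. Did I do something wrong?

Probably not, as this often happens once excess NO is removed. A Soret at 399 nm is typical of a five-coordinate ferrous nitrosyl. My best bet is that oxygen, overnight or during the exchange, converted much of it to ferric heme, leaving some nitrosyl as the shoulder.

Compare the full spectrum with your untreated and ferric protein. A shoulder near 399 nm on an otherwise ferric spectrum fits oxidation. One around 425 to 430 nm suggests NO loss leaving ferrous heme, which is likelier if you worked anaerobically. If the new buffer has a different pH or contains imidazole, you could instead have some six-coordinate nitrosyl, usually near 415 to 420 nm, so try an aliquot back in the old buffer.

The quickest test is also the fix. Make an aliquot anaerobic, reduce it with a slight excess of fresh dithionite, desalt, and add a few equivalents of NO, scanning at each step. If 399 nm returns, the protein is fine and you can treat the rest likewise. If it doesn't, or the Soret to 280 ratio stays low, suspect heme loss or damage and use a fresh aliquot.

Next time, exchange the buffer first and add NO last, on the day you need it. Keep the sample sealed, cold and dark, and scan it just before use.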